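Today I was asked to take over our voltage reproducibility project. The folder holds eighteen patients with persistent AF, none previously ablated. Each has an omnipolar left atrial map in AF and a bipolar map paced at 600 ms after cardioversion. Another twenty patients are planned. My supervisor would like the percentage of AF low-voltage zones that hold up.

I can't get that percentage from these files. They identify fixed zones, which stay low at 600 ms, but every zone that disappeared is indeterminate. Slowing the atrium lets rate-dependent tissue regain voltage, and that probably explains most disappearances.

I'll request an amendment so the next twenty get a 250 ms map after the slow one, before ablation, with matching catheter, settings, site and density. We'll need 1:1 capture and a pause for any pressure drop. Patients limited to slower pacing will form a separate group.

After pairing points within 3 mm, I'll use 0.5 mV on every map. Zones that are normal at 600 ms become functional if low at 250 ms, and otherwise unconfirmed. My supervisor gets all three counts, plus 100 × (fixed + functional) / AF zones tested at both rates.

The evidence behind my expectation is limited, so I'll check that fast-paced voltages track AF more closely, and vary the overlap rule and pacing site. I won't present any class as an ablation target.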